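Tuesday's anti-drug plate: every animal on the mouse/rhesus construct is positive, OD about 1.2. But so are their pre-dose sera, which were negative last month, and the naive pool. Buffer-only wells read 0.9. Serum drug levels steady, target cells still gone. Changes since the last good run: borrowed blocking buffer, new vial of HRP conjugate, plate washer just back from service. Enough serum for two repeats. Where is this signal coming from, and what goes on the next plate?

This is assay background, since most of it appears without serum. I suspect the new conjugate is too concentrated or binds your construct's rhesus regions. Next come the borrowed blocker, then poor washing.

Run the next plate without serum:

1. Cross old and new conjugate with your usual and borrowed blocker, on coated and uncoated wells. Use the previous lot if the old vial is gone.
2. Duplicate that layout, washing half by hand and half by machine.
3. Include substrate-only wells to check the TMB.

Signal following the new conjugate only on coated wells means cross-reactivity, so replace it, matching the original specificity. If it also appears uncoated, titrate it down. If it follows the blocker or washer, replace or flush accordingly.

Once blanks fall below about 0.1, spend one repeat with pre-dose sera and controls alongside.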